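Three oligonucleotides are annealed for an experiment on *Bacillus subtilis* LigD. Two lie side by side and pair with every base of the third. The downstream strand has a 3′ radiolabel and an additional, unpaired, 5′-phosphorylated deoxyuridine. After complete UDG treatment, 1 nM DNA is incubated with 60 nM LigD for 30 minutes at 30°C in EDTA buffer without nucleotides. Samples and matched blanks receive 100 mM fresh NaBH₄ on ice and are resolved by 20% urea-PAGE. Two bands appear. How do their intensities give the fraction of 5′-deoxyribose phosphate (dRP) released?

Band intensities report lyase activity only if the enzyme can act on the DNA supplied. For this LigD, that fails when UDG and APE1 leave a one-nucleotide gap and the buffer provides no means of filling it. Here every template base is already paired, and the dRP dangles from a nick. No synthesis is required, and cleavage itself needs no metal, so the ordinary calculation applies.

1. Assign the bands. UDG converts the extra deoxyuridine into dRP. Release of that sugar leaves a slightly faster strand with a 5′ phosphate. Borohydride stabilises the unreleased sugar so that it survives electrophoresis.

2. Relate signal to molecules. Both species retain the same 3′ label, so their intensities are proportional to their amounts. Subtract local background and call the slower band S and the faster band P.

3. Account for all products. In general, release equals the sum of 5′-phosphate, adenylated and ligated products divided by that sum plus S. Without metal, adenylation and sealing are not expected, which agrees with the two bands seen. The expression reduces to f = P/(P + S).

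4. Allow for spontaneous loss. Calculate the same ratio in the matched blank and call it f₀. The fraction surviving without enzyme is 1 − f₀.

5. Solve for the enzyme's contribution. If LigD removes a fraction E of the dRP that would otherwise survive, then 1 − f = (1 − f₀)(1 − E). Rearranging gives E = (f − f₀)/(1 − f₀).

Report E as the fraction released in 30 minutes without metal. It is an endpoint, so a rate would require a time course. Manganese would improve release and permit sealing, but the existing gel answers the question without added metal or nucleotide.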